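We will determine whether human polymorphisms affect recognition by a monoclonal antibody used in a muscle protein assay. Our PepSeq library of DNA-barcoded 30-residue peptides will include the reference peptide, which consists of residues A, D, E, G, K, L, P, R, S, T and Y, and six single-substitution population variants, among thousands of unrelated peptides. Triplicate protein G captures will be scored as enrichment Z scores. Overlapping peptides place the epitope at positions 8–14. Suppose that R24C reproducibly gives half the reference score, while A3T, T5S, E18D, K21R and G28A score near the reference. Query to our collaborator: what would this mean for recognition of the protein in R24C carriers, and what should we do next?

Position 24 lies ten residues beyond the mapped epitope, so loss of a direct antibody contact is not the obvious explanation. Overlapping peptides define a core and can miss flanking contributions, but the normal scores for E18D, K21R and G28A give no sign of an extended site. Those are mild substitutions, however, so they cannot exclude an effect of losing the arginine's charge.

Random noise is unlikely given reproducible triplicates. Unequal library abundance or a barcode effect could repeat across captures, and a halved Z score does not mean halved affinity. Still, five other variants behaving like the reference suggest that the measurement is reasonably stable.

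What stands out is the composition. Your reference has no cysteine, and none of the other variants introduces one, so R24C is the only member of this set with a thiol. In a pool of thousands of peptides, it could form disulfides with other cysteine-bearing members or pick up adducts during preparation, changing accessibility or recovery without any change in how the antibody recognizes residues 8–14. That chemistry would be just as reproducible as a true binding difference. In the full protein, the same cysteine might be reduced, buried or differently paired, so the peptide result need not carry over.

Repeating the capture would preserve this ambiguity. A serine substitution would help explain the peptide's behavior, but your concern is carriers, and that depends on the whole protein under your assay's sample conditions.

This result would not establish impaired recognition in R24C carriers. I think an effect of the lone cysteine in the peptide format is more likely, though unproven. Next, compare full-length reference and R24C protein in a dilution series in the actual muscle assay, matching their amounts by a method independent of this antibody. Base any statement about carriers on that comparison.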